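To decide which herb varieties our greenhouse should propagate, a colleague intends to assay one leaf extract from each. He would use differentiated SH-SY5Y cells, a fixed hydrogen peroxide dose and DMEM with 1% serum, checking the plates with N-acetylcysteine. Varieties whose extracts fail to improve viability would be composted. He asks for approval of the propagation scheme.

This scheme risks composting useful plants. In these cells, the rosemary antioxidant carnosic acid protects in Neurobasal/B27 yet appears inactive in low-serum DMEM, where peroxide does less damage. N-acetylcysteine rescues in both. Should an extract behave like carnosic acid, his control would never tell him.

He should retest negative extracts across a peroxide series in both media, using antioxidant-free B27 and including 5 µM carnosic acid. Have him measure viability and lactate dehydrogenase release and compare rescue at equal injury. Keep all plants meanwhile, then propagate varieties that protect in either medium.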